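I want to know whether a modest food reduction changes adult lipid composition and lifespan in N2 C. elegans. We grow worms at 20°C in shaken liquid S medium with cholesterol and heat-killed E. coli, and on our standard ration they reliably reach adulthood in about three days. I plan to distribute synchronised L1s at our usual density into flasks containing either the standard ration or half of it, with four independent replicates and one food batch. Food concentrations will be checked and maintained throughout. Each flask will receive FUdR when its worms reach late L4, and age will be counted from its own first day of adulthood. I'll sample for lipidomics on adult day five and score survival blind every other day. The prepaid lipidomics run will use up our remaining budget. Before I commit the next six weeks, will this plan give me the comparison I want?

Timing FUdR and adult age from each flask's own development takes care of a simple delay on half rations. Heat-killed bacteria from one batch cannot grow or metabolise the drug, and maintaining their concentration stops a modest reduction from sliding into starvation. Four independent replicates and blind scoring are reasonable too.

Your restriction begins at L1, however, and that is when larvae start deciding whether to become dauers. They weigh food against the pheromone released by their neighbours, which accumulates in liquid culture. You would be halving the food while keeping the crowding, and heat-killed bacteria are already a relatively poor diet. Growing at 20°C helps, but reliable development on the full ration shows only that this ration is on the safe side of the threshold. It does not tell you by how much.

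Suppose half is on the wrong side for some of the larvae. Those flasks would contain a mixture of developing worms, stragglers and dauers, with no single late L4 stage to time anything from. FUdR given when the leaders were ready would disrupt the development of the younger animals. On day five, a bulk harvest would mix adults with abnormal animals and dauers, whose lipid stores are very different, while your survival curve would describe the subset that matured. You could get a large difference in all four replicates that mostly reflected developmental fate, with no money left to repeat the lipidomics.

I cannot tell from these facts whether that would happen, but your question concerns adults, so you need not take the risk. Raise all the worms on the standard ration, then wash and split each replicate at late L4 into full and half rations, adding FUdR to both at once. Keep the rest as planned. Your conclusion will apply to restriction from the end of larval life onwards, and I am fairly confident that this version will give you an interpretable comparison for your six weeks.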